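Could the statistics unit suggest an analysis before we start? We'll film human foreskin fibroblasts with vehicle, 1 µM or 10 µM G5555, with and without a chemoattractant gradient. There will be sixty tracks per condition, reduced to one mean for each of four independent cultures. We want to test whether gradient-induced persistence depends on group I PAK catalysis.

We usually warn against treating cells as replicates, but your culture means avoid that. Our concern is that the treatment changes two things together: it removes an activity and creates a pool of inactive protein. If that pool does something through binding alone, no statistical model can separate the two effects.

In fibroblasts, blocked PAK seems to accumulate as a platform for extra PI3K signalling, which may overwhelm directional cues. Your drug coefficient could then exaggerate dependence on catalysis. The lower dose offers no protection, as both induce the associated cortactin rings similarly, and other inhibitors and kinase-dead PAK induce them too.

Published findings are uneven, so first measure rings, spreading and phospho-AKT over total AKT in your cultures. Then replace the second dose with a second factor, PI3K inhibition by 10 µM LY294002, which can restore the gradient response in fibroblasts. Verify that the combination curbs any excess signalling and keeps PAK inhibited.

Compute persistence as net displacement divided by path length over equal durations. Subtract the no-gradient value within each treatment, and fit G5555, LY294002 and their interaction, with culture as a block. After confirming that LY294002 alone leaves a response, report the G5555 effect with and without it, each with a confidence interval.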